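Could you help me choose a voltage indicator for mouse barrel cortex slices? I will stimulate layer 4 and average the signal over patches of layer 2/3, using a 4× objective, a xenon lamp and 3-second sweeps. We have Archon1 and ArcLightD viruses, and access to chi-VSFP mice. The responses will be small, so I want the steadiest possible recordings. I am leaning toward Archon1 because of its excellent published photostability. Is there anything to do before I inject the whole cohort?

Pilot all three first. Archon1's reputation comes from laser-lit single cells and does not predict drift in lamp-lit tissue averages. On your rig it could be the dimmest and fade most. Expect several percent per sweep, against roughly half that for ArcLightD and about one percent for chi-VSFP. Evidence for this ranking is thin, so record unstimulated 3-second sweeps at your working illumination. Before filtering, calculate 100 × (F_start − F_end) / F_start, noting resting brightness and absolute loss too. Choose using those measurements, and judge response size separately.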